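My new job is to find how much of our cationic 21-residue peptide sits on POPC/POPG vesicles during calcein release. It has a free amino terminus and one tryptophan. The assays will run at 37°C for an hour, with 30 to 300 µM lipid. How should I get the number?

I could extract it from the doses giving equal release at different lipid levels, but then a response would be standing in for an amount. Responses involve later events too, and a good fit needn't separate them. Calcein probably reports insertion and defect formation along with binding. The resulting apparent coefficient can be up to roughly eight times the tryptophan value, though that is known for just one system. I'd risk calling mostly free peptide mostly bound.

I'll measure free peptide, F, instead. I need blank-subtracted spectra of matched dye-free samples, excited at 280 nm. Each gets two log-normal bands, one fixed in position and width from a buffer reference, the other floating and expected near 330–335 nm. The free-band amplitude ratio times the reference concentration gives F, and subtraction gives bound peptide. Since partitioning needn't change steadily with either peptide or lipid, I'll span both ranges and interpolate.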